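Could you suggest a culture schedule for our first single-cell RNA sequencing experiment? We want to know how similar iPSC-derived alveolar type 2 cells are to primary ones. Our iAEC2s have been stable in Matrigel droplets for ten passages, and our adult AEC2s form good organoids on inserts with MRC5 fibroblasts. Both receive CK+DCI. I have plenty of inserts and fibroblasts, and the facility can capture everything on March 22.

Most people would seed both populations with MRC5 on the same day. That understates their resemblance: a week with those fibroblasts reduces SFTPC in iAEC2s and drives a subset into a KRT17-positive transitional state. The iAEC2s also reach confluence roughly three times sooner.

Start your primary cocultures on March 1 and your iAEC2s, without fibroblasts, on March 15. Capture both at similar confluence, and disclose the unequal feeders and durations. This advice rests on one iPSC line, so pilot your growth rates and check SFTPC and KRT17 after a week's coculture.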